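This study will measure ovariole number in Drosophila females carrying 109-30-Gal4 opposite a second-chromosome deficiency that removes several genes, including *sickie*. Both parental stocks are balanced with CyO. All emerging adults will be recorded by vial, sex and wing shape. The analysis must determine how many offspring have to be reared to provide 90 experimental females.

Wing counts reflect both inheritance and survival. CyO homozygotes die, leaving one straight-winged adult for every two curly ones, provided that driver/deficiency flies are fully viable.

We will not assume that they are, because the deficiency removes the driver's host gene, *sickie*. The driver fails to complement the lethal allele sick^NP0608, a briefly reported result that predicts few or no adults of that genotype. Whether deficiencies behave likewise is unknown, so a small cross will precede bulk rearing.

We will calculate f, the number of straight-winged adults divided by the total, n. We will score enough flies that (2/3)^n, the probability of seeing none despite full viability, is small. Survivors will be examined for health and fertility, since normal numbers guarantee neither.

If f is near one third, we will rear about 540 adults, assuming equal numbers of each sex. If it is clearly lower and the survivors are healthy, we will rear about 180/f. If the class is absent, we will redesign the experiment before starting further vials.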